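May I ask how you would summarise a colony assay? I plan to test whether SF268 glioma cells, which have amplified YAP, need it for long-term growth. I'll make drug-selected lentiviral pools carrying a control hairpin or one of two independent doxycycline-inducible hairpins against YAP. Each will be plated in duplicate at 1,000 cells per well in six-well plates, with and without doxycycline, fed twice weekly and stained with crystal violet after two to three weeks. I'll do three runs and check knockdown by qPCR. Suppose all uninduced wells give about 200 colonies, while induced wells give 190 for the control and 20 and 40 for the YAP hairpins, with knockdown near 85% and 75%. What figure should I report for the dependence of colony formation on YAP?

I'd start by comparing each pool with its own uninduced wells, since that cancels differences in plating efficiency. The control retains 190/200, or 95%, of its colonies, while the YAP hairpins retain 10% and 20%. Dividing by the control's 0.95 allows for doxycycline and hairpin induction, giving about 11% and 21%.

Could the loss be off-target toxicity? Two independent sequences would both have to kill colonies through unrelated targets, which is unlikely, and the stronger knockdown gives the larger effect, as you'd expect if YAP is responsible. The uninduced wells all give about 200 colonies, so there's no sign that leaky expression has lowered the baseline either. Counts of 20 and 40 have some sampling noise, but it is small beside a fall from 200.

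I'd keep the hairpins separate and show each with its knockdown, without extrapolating to complete YAP loss. Average the duplicate wells within each run, calculate the normalised ratio for that run, and give the mean and spread across the three runs.

On your numbers, report that YAP knockdown reduced colony formation by about 80–90% relative to the control: 89% with the hairpin giving 85% knockdown, and 79% with the one giving 75%. SF268 cells depend strongly on YAP for long-term clonogenic growth.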